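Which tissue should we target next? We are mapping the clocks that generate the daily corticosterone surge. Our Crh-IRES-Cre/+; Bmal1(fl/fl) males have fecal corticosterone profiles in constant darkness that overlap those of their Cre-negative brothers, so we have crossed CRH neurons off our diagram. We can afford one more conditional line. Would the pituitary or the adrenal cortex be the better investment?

Hold off on buying either, because you probably have not tested the CRH clock yet. With just one Crh-IRES-Cre allele, paraventricular CRH neurons in floxed mice still contain BMAL1. Overlapping profiles are exactly what that failed deletion would produce.

Mate your existing Cre carriers to each other. Roughly 25% of the litter will be Crh(Cre/Cre); Bmal1(fl/fl), which you can recognize by the absence of the wild-type Crh band alongside a positive knock-in band. Add homozygous Cre mice with unfloxed Bmal1 to rule out effects of the insertion, and go forward only if those are normal.

Reports conflict and the data are sparse, so let your own tissue decide. Double-label CRH and BMAL1 at each Cre dose, using intraventricular colchicine a day before perfusion to show the cell bodies.

Once loss is confirmed, repeat your collection, scoring individual amplitudes and applying a Rayleigh test to peak times. If amplitude falls by about half and timing scatters, CRH cells belong back on your diagram, which may change what you buy.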